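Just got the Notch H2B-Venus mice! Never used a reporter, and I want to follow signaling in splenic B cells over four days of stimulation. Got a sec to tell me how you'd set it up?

I'd start with a small pilot comparing stimulated B cells with and without Notch ligand. H2B-Venus persists in resting follicular cells, so it shows signaling switching on much better than switching off. It dilutes with division and appears to fall further with plasmablast differentiation, so dim cells may still have signaled.

First run fresh spleen beside a reporter-negative littermate, staining for B220, CD21 and CD23. Most B cells will be positive. Marginal zone cells depend on Notch2 and include the brightest, but about half are dim despite high Hes1 and seem readier to differentiate. For culture, sort follicular cells, or use CD43 depletion if some marginal zone carryover is acceptable.

Label with CellTrace Violet, since CFSE overlaps Venus, and seed at 0.5 million per ml in complete RPMI with 50 µM mercaptoethanol. Stimulate with 10 µg/ml anti-IgM F(ab')2 plus 1 µg/ml anti-CD40, or 10 µg/ml LPS if you want plasmablasts. Compare wells coated overnight with about 5 µg/ml DLL1-Fc against control Fc, and include ligand plus 10 µM DAPT, with matched DMSO elsewhere. Keep unstimulated controls alive with BAFF.

Harvest separate wells daily from day 0 to 4, feeding on day 2 and including a viability dye and CD138. Compare Venus within each division peak at matched CD138 levels, since CD138-high cells are more often dim even at equal division number. Stimulate the reporter-negative cells too, because blasts are more autofluorescent.

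If induction is weak, try OP9-DL1 feeders and check Hes1 or Dtx1 by qPCR. Those transcripts are also the better way to time when signaling stops, using DAPT to confirm they reflect Notch.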